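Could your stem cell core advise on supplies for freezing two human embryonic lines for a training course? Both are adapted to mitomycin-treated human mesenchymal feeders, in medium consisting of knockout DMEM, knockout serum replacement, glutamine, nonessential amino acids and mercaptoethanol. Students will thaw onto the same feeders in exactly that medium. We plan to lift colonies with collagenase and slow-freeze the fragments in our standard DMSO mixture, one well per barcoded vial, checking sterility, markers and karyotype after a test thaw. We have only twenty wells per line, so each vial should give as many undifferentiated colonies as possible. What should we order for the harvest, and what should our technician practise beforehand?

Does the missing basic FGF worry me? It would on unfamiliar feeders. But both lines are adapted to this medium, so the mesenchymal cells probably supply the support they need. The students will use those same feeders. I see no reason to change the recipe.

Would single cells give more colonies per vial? A well supplies far more cells than fragments, but isolated cells die more readily, and this medium has no ROCK inhibitor. Reasoning cannot say which effect wins. What has been found experimentally is that, on inactivated human mesenchymal feeders without added basic FGF, Accutase single cells yield more colonies after thawing than collagenase fragments, even without the inhibitor. Added FGF suppresses their recovery, so the course medium is right as it stands.

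What should you order, then? Accutase and cell strainers. Have the technician practise rinsing with PBS and incubating at 37°C in 1 mL per well of a six-well plate, starting with about nine minutes. The cells are then gently dispersed, diluted, strained, spun and frozen in your usual mixture, one well per vial.

How sure am I? The evidence is thin, so I would first freeze one well per line each way, thaw equal fractions into triplicate wells, and count undifferentiated, alkaline phosphatase positive colonies around day 12. More colonies from single cells would confirm the choice for the remaining eighteen wells. Similar counts would mean little is at stake, and clearly fewer would mean that line is better frozen as fragments. Keep your karyotype check, since dissociation can favour abnormal clones. I expect single cells to win.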